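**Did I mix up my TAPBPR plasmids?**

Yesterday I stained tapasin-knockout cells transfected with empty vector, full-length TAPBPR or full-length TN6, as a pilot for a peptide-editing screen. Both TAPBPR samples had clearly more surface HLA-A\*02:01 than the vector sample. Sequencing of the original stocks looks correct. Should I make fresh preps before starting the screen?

This pattern probably arises because native TAPBPR stays largely inside the cell and chaperones nascent MHC-I, which TN6 can apparently still do despite losing binding to folded molecules. Your result is expected, and fresh DNA is unlikely to change it.

Replace the transmembrane domain and tail with the HLA-G transmembrane domain so that TAPBPR reaches the surface. Retest both proteins and compute (TN6 − vector)/(wild type − vector). Use that chimera as your editing proxy only once wild type rescues and TN6 scores near zero.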